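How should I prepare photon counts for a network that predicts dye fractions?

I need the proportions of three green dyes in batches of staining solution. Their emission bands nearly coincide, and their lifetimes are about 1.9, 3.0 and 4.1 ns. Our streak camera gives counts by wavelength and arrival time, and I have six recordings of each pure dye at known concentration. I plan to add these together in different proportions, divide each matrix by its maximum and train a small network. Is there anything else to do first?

Change the scaling so that every wavelength's decay starts at the same height, and discard the dim wavelengths.

Dividing by one maximum leaves the spectrum intact. Small spectral differences raise or lower entire decays, which makes them an easy cue for the network. Real mixtures seldom match summed references exactly, and the mismatch gets read as composition. One dye can be greatly overestimated while another almost disappears. Held-out sums will still score beautifully, because they contain no such mismatch.

1. Record the references in the staining solution's solvent, which affects both brightness and lifetime.
2. Subtract background and crop each decay from its peak. A 10 ns window with 100 ps and 1 nm bins suits your lifetimes.
3. At matched exposure, divide each reference by its concentration to get P_k. Keep the brightness differences so that your labels mean concentration fractions.
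4. Build M = Σ f_k P_k over all compositions, with fractions f_k summing to one, drawing on different replicates. Do this before scaling channels, or the labels will be wrong.
5. Find where fitted lifetimes begin to scatter widely between replicates, and remove those dim channels with one fixed mask. Scaling would magnify their noise.
6. For each matrix, fit a smooth polynomial A(λ) through its channel maxima and calculate X(λ,t) = M(λ,t)/A(λ). All decays should begin near 1.
7. Flatten X and train. Give real batches the same cropping, mask and scaling procedure.

The evidence for this recipe is narrow and does not separate the benefit of scaling from that of masking. Pipette some known mixtures and try both normalizations, watching for a missing dye. Overlay their spectra and per-channel lifetimes on the matching sums to see which carries over. Brightness-corrected lifetime phasors provide a second opinion. If you later use dyes with clearly different spectra or similar lifetimes, retain the spectral information.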